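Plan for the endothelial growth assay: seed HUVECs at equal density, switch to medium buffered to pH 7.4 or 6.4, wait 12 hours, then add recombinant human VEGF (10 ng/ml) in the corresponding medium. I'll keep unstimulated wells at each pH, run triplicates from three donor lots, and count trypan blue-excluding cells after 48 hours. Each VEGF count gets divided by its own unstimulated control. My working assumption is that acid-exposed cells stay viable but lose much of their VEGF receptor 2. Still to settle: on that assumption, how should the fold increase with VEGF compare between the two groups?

VEGF drives HUVEC proliferation and survival mainly through VEGF receptor 2. Cells that have lost much of that receptor during the 12-hour pretreatment should signal less when VEGF arrives, and keeping them at pH 6.4 during stimulation gives them little opportunity to recover.

One possible complication is receptor reserve, since a reduced receptor pool can sometimes support a full response. To abolish the difference, the remaining receptors would have to sustain maximal growth signalling for two days. With a large loss and a moderate dose of 10 ng/ml, this is unlikely, although some response may survive.

The denominator also deserves thought. Acidity will probably slow basal growth, but dividing by the unstimulated count at the same pH accounts for that baseline. The acidic ratio could be inflated if unstimulated cells died extensively and VEGF rescued them, but that would require both substantial death and effective signalling, contrary to the working assumption.

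Finally, medium that drifted back towards neutral could allow receptors to recover. This would require much of a full pH unit to be lost, which is unlikely with buffering matched to the incubator's CO2 and is easily checked in spent medium.

The fold increase should therefore be clearly smaller at pH 6.4. As a rough estimate, VEGF might give 1.3- to 2-fold more cells than the control at pH 7.4, depending on serum and donor, while the ratio at pH 6.4 should lie close to 1 or only slightly above it.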